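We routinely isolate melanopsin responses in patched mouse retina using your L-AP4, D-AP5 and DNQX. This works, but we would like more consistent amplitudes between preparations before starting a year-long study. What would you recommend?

I would standardise cell subtype and light history first, as these are the likeliest sources of variation.

- Record from one subtype, or analyse subtypes separately. M1 photocurrents are generally much larger than those of M2 or M4 cells, so confirm identity with a dye fill and keep retinal location consistent.
- Fix the light history. Dark-adapt overnight, dissect under infrared or dim red light, and record at the same time of day. Target cells by two-photon imaging if available. Otherwise, keep epifluorescence brief and allow a fixed 10 to 15 minutes of darkness afterwards.
- Calibrate the stimulus at the tissue weekly. A 5 to 10 second step at 480 nm and about 10¹³ photons/cm²/s is a reasonable start. Allow at least five minutes between steps, and give a saturating one last.
- Limit rundown by measuring at a fixed time after break-in, with about 4 mM ATP and 0.3 mM GTP in the pipette. Perforated patch is better for long protocols. Use one holding potential, and reject recordings whose series resistance changes by more than 20%.
- Hold the bath within half a degree of your chosen temperature, such as 32 °C, with constant flow and a fixed ten-minute blocker wash-in.
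- Check the block, even if the fast responses are gone. DNQX at 40 μM may leave some kainate receptors working, so cells with OFF input can retain a small sustained hyperpolarisation that would oppose the melanopsin response. This may not occur in every preparation or show in spikes, so compare membrane voltage during 15 second steps before and after adding the GluK1 kainate antagonist ACET (1 μM), with time-matched controls. If it makes a difference, include it throughout the study.

For the compounds, reserve enough of one lot of each for the year. Keep single-use aliquots at -20 °C and renew stocks according to the datasheets. Stay with the same salt forms and calculate from the batch molecular weight, since hydration can vary. If DNQX precipitates on dilution from DMSO, switch to the water-soluble disodium salt before starting.

Finally, pilot the protocol in five or six mice and use the between-animal variation to size the study. Even M1 cells differ considerably, so some spread will remain. Interleave age-matched experimental groups throughout the year so that slow drift cannot masquerade as a treatment effect.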